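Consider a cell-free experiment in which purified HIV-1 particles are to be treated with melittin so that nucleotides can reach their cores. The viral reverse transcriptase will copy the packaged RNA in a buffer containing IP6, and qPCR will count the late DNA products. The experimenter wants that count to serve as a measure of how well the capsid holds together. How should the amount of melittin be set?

Let m be the melittin dose. Write P(m) for late DNA with 40 µM IP6, A(m) for late DNA without it, and B for the background, including plasmid, measured without dNTPs.

The usual yield is Y = P − B. It contains synthesis that needs added IP6, P − A, and synthesis that proceeds regardless, A − B. Only the first term demonstrates a need for the added capsid stabilizer. Its share is therefore

D = (P − A)/(P − B).

A large Y is compatible with any D between zero and one, so maximizing yield cannot establish dependence. This matters below about 2.5 µg/mL melittin, where late products can form without added IP6, possibly through protection by residual membrane or retention of packaged IP6. As A approaches P, D approaches zero however good the yield looks.

It follows that both P and A must be measured. Do so at 1, 2.5 and 10 µg/mL, alongside a melittin-free control. When D is small at a low dose, try 10 µg/mL first, at 50 nM capsid protein. Adopt a dose at which Y remains large and D is clearly above zero.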